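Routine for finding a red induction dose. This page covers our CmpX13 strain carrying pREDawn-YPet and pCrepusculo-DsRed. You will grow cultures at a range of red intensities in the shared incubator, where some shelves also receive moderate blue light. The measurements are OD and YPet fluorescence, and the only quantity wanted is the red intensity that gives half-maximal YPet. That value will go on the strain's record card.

This plasmid pair needs care when DsRed is being interpreted or both genes must be set independently, because DsRed per OD is lower without red light than with it. Here, only pREDawn's own reporter is read. Red switches it on and moderate blue does not, so a standard dose-response curve answers the question with the existing strain.

1. Set up replicate cultures from zero red to a little above 8 µW/cm², averaged over time, since roughly that dose activates pREDawn fully. Pulses of 624 nm light, 20 seconds on and 180 seconds off, work well.

2. Leave the blue lamps at their moderate settings, which won't induce YPet.

3. Harvest all cultures after the same growth period, subtract blanks, and divide YPet fluorescence by OD to account for cell density.

4. Plot the values against red intensity and fit a saturating curve. Use the cultures without red as the baseline, so that background expression isn't counted as induction.

5. Find the intensity halfway between baseline and plateau on the curve, and enter it on the card as the half-maximal red dose.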